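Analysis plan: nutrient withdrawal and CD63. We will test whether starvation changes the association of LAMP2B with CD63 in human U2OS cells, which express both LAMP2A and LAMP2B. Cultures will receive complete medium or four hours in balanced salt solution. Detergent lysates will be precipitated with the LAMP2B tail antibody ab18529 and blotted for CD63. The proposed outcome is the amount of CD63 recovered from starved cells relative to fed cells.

We will establish which isoforms are captured before interpreting CD63. In human cell lysate, ab18529 precipitates substantial LAMP2A. CD63 co-precipitates with LAMP2A and appears faintly in anti-LAMP2B pulldowns. Our own view is that the antibody binds LAMP2A directly and CD63 travels with it. If our lot gives mixed capture in U2OS cells, a starvation response involving LAMP2A could be mistaken for one involving LAMP2B.

1. We will divide each fed and starved lysate into equal portions for ab18529, anti-LAMP2A ab18528 and matched IgG. Both conditions need the full set, since starvation could alter the amount of LAMP2A available.

2. We will blot the input and every eluate for CD63 and with a LAMP2A-specific antibody. A pan-LAMP2 blot recognizes both isoforms and cannot serve this purpose.

3. We will classify an ab18529 pulldown as mixed whenever its LAMP2A signal exceeds that of the corresponding IgG eluate. This classification governs the rest of the analysis. If LAMP2A stays at background in both conditions, the fed and starved comparison will proceed as proposed.

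4. If either condition is mixed and CD63 appears in both isoform pulldowns, CD63 will remain unassigned. A faint ab18529 band beside a strong anti-LAMP2A band will warrant particular care.

5. Our initial attempt to resolve mixed capture will be to repeat both conditions in cells lacking only LAMP2A. We will confirm that LAMP2B and CD63 remain in the inputs. CD63 recovered above IgG in those cells does not need LAMP2A to come down, and we will then compare its recovery between fed and starved cultures of that line.

Until that repeat supports an assignment, we will report any starvation effect from mixed pulldowns as a change in CD63 co-precipitating with an anti-LAMP2B antibody that also recovers LAMP2A.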